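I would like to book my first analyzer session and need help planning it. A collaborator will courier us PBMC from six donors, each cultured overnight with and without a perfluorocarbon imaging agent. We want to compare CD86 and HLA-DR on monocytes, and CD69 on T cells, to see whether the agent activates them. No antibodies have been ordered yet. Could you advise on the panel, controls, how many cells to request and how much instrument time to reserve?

Pilot first, because overnight perfluorocarbon can cut the CD14+ fraction roughly tenfold despite good viability, possibly through sticking or CD14 internalization.

1. For three lasers, try CD3 FITC, CD14 APC, CD33 PE-Cy7, CD86 PE, HLA-DR BV510, CD69 BV421 and near-infrared fixable viability dye, with Fc block and Brilliant Stain Buffer. CD33 helps find CD14-dim monocytes. Confirm filters with the facility before ordering.
2. Include unstained cells, single stains, fluorescence-minus-one controls for the activation markers, and overnight positives (100 ng/mL LPS and anti-CD3/CD28, separately).
3. Request two million harvested cells per condition, plus five million for controls. Ask for low-attachment plates and cold EDTA harvesting (neither guarantees recovery), counts before and after culture, and chilled same-day delivery.
4. Keep scatter gates wide, since loaded monocytes shift upward, and stop on 1,000 monocytes. Budget live events as target / (unlabeled fraction × 0.05), about 330,000 at 6%. Report recovery alongside activation, since recovered cells may be unrepresentative.
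5. Reserve two assisted hours for a one-donor pilot and provisionally four for the study.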